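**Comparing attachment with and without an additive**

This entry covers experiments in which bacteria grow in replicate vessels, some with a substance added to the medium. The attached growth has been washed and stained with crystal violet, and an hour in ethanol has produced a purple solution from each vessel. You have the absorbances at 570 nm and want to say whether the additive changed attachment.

An additive that alters a biofilm's density or composition can also alter how much dye ethanol releases. Precise, matching readings may then conceal unequal staining.

1. Keep the drained vessels and view them against white. Remaining purple is dye that your measurement omitted.
2. Add 10% (v/v) acetic acid to all of them, matching the ethanol volume. Include controls and colorless vessels, since the comparison needs everyone's residue measured alike.
3. Elute for one hour and read at 570 nm against acetic acid. If stain persists, repeat throughout until readings approach the blank, so that totals are not understated.
4. Run standards in both solvents, because each affects absorbance differently. Subtract matching uninoculated blanks, then calculate mass as corrected absorbance × dilution factor × volume / slope.
5. Report both fractions and their sum. Rely on ethanol alone only if its share of the total is nearly complete or equal between groups.
6. Claim unchanged staining only if the confidence interval for the difference in totals excludes meaningful effects, because nonsignificance alone cannot establish similarity.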